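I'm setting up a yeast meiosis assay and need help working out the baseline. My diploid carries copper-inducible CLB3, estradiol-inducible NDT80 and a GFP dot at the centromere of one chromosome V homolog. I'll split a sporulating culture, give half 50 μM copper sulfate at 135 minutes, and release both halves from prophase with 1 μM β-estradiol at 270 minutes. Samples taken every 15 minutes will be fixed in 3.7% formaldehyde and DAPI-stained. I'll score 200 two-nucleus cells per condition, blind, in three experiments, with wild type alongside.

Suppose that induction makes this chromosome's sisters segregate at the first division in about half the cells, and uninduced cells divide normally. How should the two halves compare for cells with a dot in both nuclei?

Let's follow the labeled homolog. After replication, both of its sisters carry GFP, while the other homolog is dark. A normal first division sends those sisters together, so only one nucleus gets a dot. If they segregate at that division, each nucleus gets one.

Could we mistake meiosis II separation for this? Some two-nucleus cells will indeed have entered meiosis II. But their sisters separate on a spindle within the same nuclear mass, giving two dots on one side and none on the other. To score a false positive, we would have to mistake a four-nucleus cell for a two-nucleus cell, with its labeled products falling in different apparent masses. That should be occasional with inspection through the focal planes, and nowhere near enough to imitate an effect in half the cells. The uninduced culture also measures that background for us.

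So we expect a dot in both nuclei in about 50% of induced two-nucleus cells, roughly 100 of 200, versus nearly none of the uninduced cells, perhaps a few percent at most. Wild type should sit at the same low baseline. The remaining induced cells, and almost all uninduced cells, should show GFP in just one nucleus.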